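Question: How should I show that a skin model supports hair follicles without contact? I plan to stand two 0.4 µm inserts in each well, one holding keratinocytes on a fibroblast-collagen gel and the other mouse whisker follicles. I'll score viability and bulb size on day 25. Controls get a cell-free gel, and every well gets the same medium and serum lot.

Best answer: Serum growth factors are the usual objection, but your controls receive the same serum. The weaker point is trusting a barrier to confine motile cells for weeks. If any get round it, help delivered at close quarters looks like help from a distance. Fibroblasts settling on your follicles could enlarge the bulbs and exaggerate the case for soluble signals, while everything looks healthy.

Such cells can turn up inside an adjacent 0.4 µm insert by about day 21, embedding its specimens in matrix. Nobody knows how, and labs differ on whether they see it, so verify separation yourself.

Build the gel with fibroblasts carrying a stable fluorescent label, since dyes dilute. Examine floors, walls and follicles weekly. On day 25, image the follicles undisturbed and look for the label, with unexposed follicles for comparison. Also try filtered conditioned medium: a reproduced benefit would support contact independence, though failure wouldn't disprove it. If you can't verify separation, write that contact was not excluded.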